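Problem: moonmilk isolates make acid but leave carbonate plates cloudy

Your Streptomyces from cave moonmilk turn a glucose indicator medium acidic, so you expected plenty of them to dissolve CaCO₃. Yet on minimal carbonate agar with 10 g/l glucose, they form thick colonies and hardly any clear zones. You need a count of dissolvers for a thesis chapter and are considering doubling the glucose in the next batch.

On a minimal base, glucose can switch off visible dissolution by cave Streptomyces, sometimes in most of the capable strains. Its helpful effect on dilute nutrient agar does not carry over, and acid on an indicator plate does not reliably predict a halo. Remove the sugar before trying more.

1. Make one litre with 0.5 g K₂HPO₄, 0.2 g MgSO₄·7H₂O, 0.01 g FeSO₄·7H₂O, 0.5 g L-asparagine, 10 g agar and 2 g CaCO₃. This is your main test.
2. Make another litre that also has 5 g glucose, to catch any strains needing sugar.
3. Inoculate both with the whole collection and hold them beside sterile plates for four weeks at 28°C. Assess growth apart from clearing.
4. Give the positive fraction for each and a minimum overall fraction from those clearing either. State the nitrogen source.

Suppression is unexplained and may vary between caves, so check whether removing glucose gains more positives than it loses. Report isolates that clear neither plate as having no detectable dissolution on those media.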